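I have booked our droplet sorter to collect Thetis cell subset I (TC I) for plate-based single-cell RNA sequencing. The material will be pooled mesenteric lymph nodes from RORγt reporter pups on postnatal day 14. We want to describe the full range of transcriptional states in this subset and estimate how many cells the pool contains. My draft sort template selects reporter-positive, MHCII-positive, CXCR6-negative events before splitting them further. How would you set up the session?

Change the template so that reporter signal is recorded but plays no part in the sort decision. TC I sit at the bottom of the Thetis cell range for RORγt, and your draft would send close to half of them to waste. You would sequence only the brighter portion, and no later analysis could restore the rest. An RORγt-Cre fate map misses most of those dim cells too.

1. Prepare an NCAM1 fluorescence-minus-one control and cells from a pup without the reporter.
2. Gate viable CD45+ singlets.
3. Dump cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, together with Siglec-F-high cells.
4. Reject CXCR6+ cells to keep lymphoid tissue inducer cells off the plates.
5. Select MHCII-high cells. Overlaying reporter-positive TC I will show you where this boundary belongs.
6. Set the NCAM1 boundary with your control and sort the whole positive population. NCAM1 distinguishes these cells from conventional dendritic cells. Do not add a CD11c requirement, because its expression varies.
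7. Turn on index sorting so that each well retains its reporter intensity.

Before collecting, view the reporter inside the sort gate against the reporter-free sample. A little over half should be positive. If virtually all are, look for a parent gate inherited from the old template.

For abundance, stain a known fraction of the pool separately, add counting beads and apply identical gates. Total TC I equals gated events × (beads added ÷ beads acquired) ÷ fraction stained. Give the reporter-positive and reporter-negative shares with that total.

After sequencing, confirm that the reporter-negative wells share the TC I expression profile. Aire is supportive but insufficient alone, as TC III also express it. This confirmation is worthwhile because the expected loss is known for just one reporter, age and location. Validate afresh if you move to older mice, other organs or inflammation.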